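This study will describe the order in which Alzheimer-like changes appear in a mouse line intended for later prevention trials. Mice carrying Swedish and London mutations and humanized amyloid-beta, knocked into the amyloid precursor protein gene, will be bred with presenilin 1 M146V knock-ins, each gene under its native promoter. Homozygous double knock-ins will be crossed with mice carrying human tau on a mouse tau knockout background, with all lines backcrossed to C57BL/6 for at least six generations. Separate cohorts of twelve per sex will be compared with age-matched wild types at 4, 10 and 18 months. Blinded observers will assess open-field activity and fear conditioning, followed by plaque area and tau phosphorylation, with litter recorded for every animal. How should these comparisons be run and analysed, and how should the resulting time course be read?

I first wonder whether the engineering could change protein amounts enough to drive the phenotype. That would probably take substantial overexpression or loss, whereas knock-ins under native promoters usually keep amyloid precursor protein and presenilin 1 near normal levels. A confirmatory blot is reasonable, but I don't expect this to alter the time course, and describing the line doesn't require assigning each change to a mutation.

Next I follow a mouse through its last hours. Foot shock and handling can transiently raise tau phosphorylation, as can cooling under anaesthesia, while phosphatases remove the signal after death. Those shifts could rival an early disease signal, although plaques would be unaffected. Nothing in the plan requires such exposure, so I would collect tissue about a week after testing, straight from the home cage, without prolonged anaesthesia, and freeze the biochemical sample immediately.

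I also consider whether an active mouse could look forgetful simply because it freezes less. Running the open field first, then recording baseline freezing, shock responses and tone freezing, should reveal any effect large enough to matter. Separate cohorts ensure that no animal remembers an earlier test.

I would go ahead with the design, intercrossing to the final genotype and confirming every locus, since the first cross yields heterozygotes. I would run genotypes interleaved at the same time of day and model genotype, age, sex and their interactions, with litter as a random effect and losses before 18 months reported. Phosphorylated tau should be expressed against total tau, using antibodies that recognise both species, and plaque area compared across ages within the line. I would read the results as the order in which changes first become detectable in the combined line. Changes first seen at the same age remain unordered, and precedence doesn't establish cause. Prevention dosing should begin by the last age without pathology, or before 4 months if changes are already present.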